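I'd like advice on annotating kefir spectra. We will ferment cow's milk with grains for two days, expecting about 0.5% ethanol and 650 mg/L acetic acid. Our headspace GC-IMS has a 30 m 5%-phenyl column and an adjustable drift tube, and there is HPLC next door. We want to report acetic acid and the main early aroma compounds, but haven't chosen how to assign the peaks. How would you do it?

Your targets emerge close together, and each may give several signals. Under those conditions, a convincing match can belong to a neighbour, and knowing which compound is plentiful doesn't tell you which the detector sees.

In kefir, acetic acid can remain invisible at around 700 mg/L while ethyl acetate supplies two apparent acid peaks and diacetyl a third. Simple matching would then inflate the acid and hide both aromas. Not every lab finds this overlap, and the difference is unexplained, so establish what your system does.

Begin with separate standards of those three and ethanol, which can tail for 100 seconds or more. Next, run a low-yeast cultured milk shown by HPLC to have at least your kefir's acetic acid. If the peaks are missing there, report the acid by HPLC and give tentative aroma labels only where your standards agree. If diacetyl overlaps, test 50 ppm acid with 0.1 ppm diacetyl from 60 to 140 °C, choosing the coolest drift temperature that separates them, perhaps 120 °C. Recheck ethyl acetate there, and move to a polar column if either overlap remains.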